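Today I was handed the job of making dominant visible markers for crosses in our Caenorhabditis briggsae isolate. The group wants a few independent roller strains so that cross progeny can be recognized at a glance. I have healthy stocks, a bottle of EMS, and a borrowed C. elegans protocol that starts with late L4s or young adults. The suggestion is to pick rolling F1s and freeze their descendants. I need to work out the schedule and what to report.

A quick tally of rolling F1s could badly overstate how many marker strains I have. EMS ethylates guanine, but the mispairing that creates a mutation may come several divisions later. If I dose older parents, it may happen in the F1 embryo, giving a roller with mutant skin and a normal germline. In C. elegans, most F1 candidates from treated adults can be lost in this way.

So my main decision is to treat at about L2, leaving time for fixation in the parent's growing germline. I might fear floods of identical siblings from so few germ cells, but delayed fixation usually keeps those groups to a handful.

1. I will bleach adults, let the eggs hatch overnight unfed, and start all the larvae on food together.
2. I will time the first molt on a pilot plate by the pause in pumping and movement. The C. elegans window of 16–24 hours at 20°C is only a starting guess here.
3. I will give EMS in the hood just after that molt. L1 to L3 will do, although treating L1s may cost about a third of the brood. Vulval crescents would mean I waited too long.
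4. I will scatter the parents across many plates and search throughout the brood. I will single several rollers per positive plate in case of sterility, and record just one independent line.
5. I will inspect each F2 brood. Heterozygotes should give roughly three-quarters rollers, occasional homozygotes only rollers, and probable mosaics none.
6. I will divide candidates with rolling progeny by fertile candidates, and move treatment earlier if that fraction is low. The yield I report will be independent heritable lines per treated parent.

The evidence is limited even in C. elegans, where mosaicism is inferred, and I am extending it to another species. A small parallel batch of older parents, scored the same way, will let me check it.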